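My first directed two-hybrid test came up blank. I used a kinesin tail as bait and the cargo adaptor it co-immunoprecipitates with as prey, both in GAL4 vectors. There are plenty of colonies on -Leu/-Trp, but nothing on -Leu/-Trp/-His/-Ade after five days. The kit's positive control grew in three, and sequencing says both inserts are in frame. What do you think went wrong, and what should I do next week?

My best bet is that the interaction is indirect or too weak for that plate. Your controls show that the transformation and medium work, but -His/-Ade is stringent, and a co-IP can be bridged by a protein that yeast lacks. If this is kinesin-1 heavy chain, the light chain is the obvious candidate, since many adaptors bind its TPR domain.

Test stringency first, because you already have the colonies. On Monday, resuspend several in water to an OD600 of 0.5 and spot 5 µl of tenfold dilutions on -Leu/-Trp and on -Leu/-Trp/-His with 0, 1 and 3 mM 3-AT. Include each construct with the opposite empty vector, and follow them for a week at 30°C. Growth above both controls suggests a weak interaction.

Meanwhile, blot for both fusions, since being in frame doesn't guarantee expression. Use Myc for pGBKT7 and HA for pGADT7, and make extracts by alkaline lysis or TCA precipitation to limit degradation. If either protein is missing or chopped up, try shorter constructs with boundaries between predicted domains.

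If both are present, suspect a hidden binding site. Many adaptors fold back on themselves, and GAL4 can obstruct binding, so start cloning the swapped orientation and two or three overlapping adaptor fragments. Remove any membrane anchor, which can keep a fusion out of the nucleus, and retain some coiled coil next to the kinesin tail so that it dimerises. A known direct partner of the tail makes a much better positive control than the kit's, and each new bait needs its own autoactivation test.

Should all that stay blank, try the light chain as bait if your kinesin has one, or supply the suspected bridge from a three-hybrid vector such as pBridge. A pull-down with purified proteins is the fallback for testing direct binding, while co-IP of truncations in your original cells is better if binding depends on a modification that yeast may not make.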